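Tetraploid and mixoploid shoots can turn up in plant tissue culture without any antimitotic. A few appear among axillary shoots of diploid Escallonia rosea after nodes are shaken for two to four days in drug-free liquid medium with about 1% solvent. Crediting every polyploid to oryzalin or trifluralin can therefore overstate the drug's effect and make an ineffective treatment look modestly successful. Stress from shaking and solvent is a possible but untested explanation. The polyploid cells may instead already be in the stock or arise during routine regrowth. A matched control accounts for all these sources.

1. Check the background alongside your treatment. Randomly assign nodes from one stock to treated and drug-free groups across several jars, matching solvent, shaking and duration. Aim for about 60 surviving controls, adding spares because shaken nodes can suffer heavy losses. Test one shoot per survivor in both groups by flow cytometry. If all 60 controls are diploid, background is probably below 5%, and yields well above that need little correction. Polyploid controls show that background exists, but not why. Subtract it as follows.

2. Count tetraploids and mixoploids separately. Estimate the drug's contribution as treated yield minus control yield, with a confidence interval.

3. Test several concentrations with solvent and handling held constant. Workable oryzalin or trifluralin series are 0, 50, 150 and 250 µM in liquid, or 0, 1, 5 and 10 µM on solid medium. Yield can plateau from the lowest dose, and then only the drug-free control can reveal a drug effect.

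4. For higher yield, pilot ten weeks on solid medium with 5 µM trifluralin and 0.04% acetone. In Escallonia, expect about half to be tetraploid on average, somewhat more than after two days in liquid with 250 µM oryzalin. Continuous trifluralin can also produce many mixoploids. It isn't established that solid medium removes the background, so give it its own control.

In Escallonia, drug-free polyploids are known from one accession of E. rosea after liquid treatment. They are not known from E. illinita, E. rubra or solid-medium controls, although a low rate there could go unnoticed. Spontaneous polyploids also arise during in vitro regeneration of Phalaenopsis and Gentiana. No general rate is established, so measure your own background instead of applying a fixed correction.

If you only need tetraploid plants, confirm that they are stable and use them, whatever doubled them. If you need to know whether the drug worked, credit it with any clear rise in yield with dose or any clear excess over the matched control. If you have neither, report that polyploids were recovered and that the drug's contribution is unresolved.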